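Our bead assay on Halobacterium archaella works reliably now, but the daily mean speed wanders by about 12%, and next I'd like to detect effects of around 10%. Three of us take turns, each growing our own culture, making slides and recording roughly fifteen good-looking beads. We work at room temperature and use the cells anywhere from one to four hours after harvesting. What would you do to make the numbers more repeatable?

I'd control temperature first, then standardize the cells and bead selection. Motor speed can change by 5 to 10% per degree, so ordinary room variation could explain much of your scatter.

1. Hold the sample within about 0.3 °C of a set point just above your warmest room temperature. Use an enclosure, or heat both the stage and any immersion objective. Measure at the slide and allow ten minutes to settle.

2. Share one culture and buffer batch. Fix the inoculum, lighting, shaking and harvest density, and use the cells within a narrow window, such as 60 to 120 minutes after harvest.

3. Keep chambers humid and record at a fixed time after filling. Evaporation raises the viscosity of concentrated salt, while sealed chambers can run short of oxygen. Fix the lamp setting and filter too, since Halobacterium senses light and can draw energy from it.

4. Replace "good-looking" with written limits on orbit size, circularity and recording length. Use one bead lot, take every qualifying bead, and analyze the two rotation directions separately.

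To find what matters most, spend a day with all three of you making slides from one culture and recording at one and four hours. Differences between people point to slides or selection, and a shared decline points to cell age. If everyone agrees, compare your separate cultures side by side.

Even if some wander remains, you can detect 10% effects by pairing. Ideally, record the same bead before and after treatment, with a buffer-only exchange as the control. For mutants, have one person measure both strains on the same day, blinded and in alternating order, and analyze the ratio.

Count independent cultures as your replicates. If the paired ratios scatter by 5%, about five pairs gives you at least 80% power, whereas unpaired comparisons at your present scatter would need roughly 24 days per condition.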